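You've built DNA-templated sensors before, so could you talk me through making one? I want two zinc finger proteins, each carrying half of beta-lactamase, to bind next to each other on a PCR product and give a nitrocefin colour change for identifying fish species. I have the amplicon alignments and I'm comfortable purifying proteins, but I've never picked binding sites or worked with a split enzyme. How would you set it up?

I haven't built one myself, but I'd follow the published SEER-LAC design. Choose two nine-base sites rich in GNN triplets, conserved within your species, with several mismatches in its relatives.

Fuse TEM-1 residues 26 to 196 (with stabilising M182T) to one three-finger protein's N terminus, and 198 to 290 to the other's C terminus, using 15-residue flexible linkers. Fingers bind antiparallel, so check that the halves face inward.

Spacing affects reassembly, so test 0, 6 and 10 bp gaps on synthetic duplexes with the established Zif268/PBSII pair before committing to sites.

Start with 100 nM each protein, 20 nM cleaned amplicon and 100 µM nitrocefin in EDTA-free buffer with 50 µM zinc. Read rates at 486 nm against no-DNA and closest-species controls, since blanks eventually redden too.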